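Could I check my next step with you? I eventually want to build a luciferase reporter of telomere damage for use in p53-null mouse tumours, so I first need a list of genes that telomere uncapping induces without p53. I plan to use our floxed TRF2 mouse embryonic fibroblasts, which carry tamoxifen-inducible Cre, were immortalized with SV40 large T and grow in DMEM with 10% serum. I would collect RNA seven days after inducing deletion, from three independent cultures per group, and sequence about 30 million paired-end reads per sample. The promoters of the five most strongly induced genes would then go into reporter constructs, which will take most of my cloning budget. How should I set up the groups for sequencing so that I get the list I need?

The obvious design compares treated and untreated floxed cells, relying on large T to remove p53 function. Replication and depth are adequate for finding strongly induced genes, so the question is what else could put a gene in the top five.

Large T binds and inhibits p53, but the protein remains present and is stabilised. Inhibition may be incomplete under sustained damage signalling, and the size of any escape matters. As an assumed example, a target normally induced 100-fold that kept a tenth of its increase would still rise 1 + 99/10, or about 11-fold, enough to compete for a top place. If it kept a hundredth, it would rise 1 + 99/100, or about twofold. Since the true fraction is unknown, large T cannot be relied on to settle this. A promoter selected through residual p53 activity could be silent in the tumours, and discarding familiar p53 targets would miss unfamiliar ones.

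Tamoxifen and Cre could also induce genes, particularly because Cre can damage DNA without loxP sites. Vehicle controls cannot reveal this, so Cre-expressing cells with unfloxed TRF2 are needed.

Seven days allows ample time for TRF2 loss, but also for chromosome fusions and secondary responses. These are still consequences of uncapping and suit a reporter of sustained damage, although they need not be unique to telomeres.

The best plan is to knock out Trp53 in both the floxed line and a matched Cre-expressing line with wild-type TRF2, then sequence each with 4-hydroxytamoxifen or vehicle. Two lines × two treatments × three cultures gives twelve libraries. Candidates should be ranked by induction in the floxed line beyond that in the Cre control, requiring reasonable absolute expression.

This should yield a p53-independent list with high confidence. Whether large T alone would have been misleading is uncertain, but the knockout costs little compared with five wrong constructs. Two precautions are worthwhile: confirm loss of p53 protein and efficient TRF2 deletion before sequencing, and check the leading genes by qPCR after telomere uncapping in p53-null tumour cells lacking large T before cloning.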